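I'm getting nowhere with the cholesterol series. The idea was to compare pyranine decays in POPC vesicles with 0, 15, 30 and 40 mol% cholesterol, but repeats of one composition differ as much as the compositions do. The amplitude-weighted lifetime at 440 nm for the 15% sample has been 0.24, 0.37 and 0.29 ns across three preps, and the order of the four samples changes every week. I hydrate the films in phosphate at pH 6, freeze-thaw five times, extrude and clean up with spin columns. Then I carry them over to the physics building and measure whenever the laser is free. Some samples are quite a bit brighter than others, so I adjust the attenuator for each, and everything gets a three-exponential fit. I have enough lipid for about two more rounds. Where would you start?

I'd start with dye outside the vesicles. Pyranine trapped in POPC vesicles can release its proton roughly half as fast as free dye, probably because it interacts with the membrane. Outside dye therefore shortens your average, and varying amounts could explain your spread. Spin columns vary, and leakage during the wait adds to that.

Check whether your brighter samples gave the shorter lifetimes, though brightness also reflects trapped dye and vesicle recovery. Re-column an aliquot just before measuring and see whether the decay slows, or add the impermeant quencher DPX and look for an immediate drop at 510 nm. If outside dye is substantial, switch to a longer gravity column with osmotically matched buffer. Use one buffer batch throughout, because phosphate accepts the proton and its concentration affects the decay.

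Next, test the measurement with pyranine in buffer, which costs no lipid. With decays this fast, scattered light or a shifted instrument response easily changes the amplitudes of three free exponentials. Measure one solution in three sessions, across your usual attenuator settings. Record a fresh instrument response each time, use magic-angle polarisation and a laser-blocking filter, and keep counts below 1% of the repetition rate. If that wanders as much as your vesicles do, fix the measurement first. Also refit your old data globally with shared lifetimes, and overlay the normalised raw decays from each day. Matching curves with different averages implicate the fit.

Spend round one on three small independent preps each of 0 and 40% cholesterol, plus dye-free blanks to reveal scatter and background fluorescence. Match lipid concentrations, book a laser slot, keep the delay after cleanup short and fixed, and measure in random order alongside the free dye, since the slowdown may differ in your buffer. Run the full series in round two only if the extremes differ by clearly more than the repeats.

There may be little cholesterol effect to find, but if both extremes look like free dye, check for leakage or incomplete cleanup first. If clean samples still match each other, use the last round for a membrane probe, such as Laurdan for hydration and packing.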